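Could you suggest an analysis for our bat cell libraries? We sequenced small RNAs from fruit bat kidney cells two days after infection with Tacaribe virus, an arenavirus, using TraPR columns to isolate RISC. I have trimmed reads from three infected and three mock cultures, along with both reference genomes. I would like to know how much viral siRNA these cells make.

Inspect your dominant reads before counting by size. The related virus LCMV yields abundant 20-nt fragments from its 5′ ends, each beginning with a non-templated G. They appear largely Dicer-independent, persist through TraPR, and have 21-nt relatives that pass for siRNAs. Your virus may behave differently.

1. Align 18–32-nt reads locally to bat and virus together, using complete viral termini and counting multimappers once. End-to-end alignment can lose or disguise the G.
2. Allow three soft-clipped bases, and include them in read length.
3. Rank viral reads by abundance. At both ends of both segments, look for an extra 5′ G, recorded as a trailing C on the reverse strand. Check whether your reference already contains it.
4. If such reads occur, tally them separately. Keep other terminal reads, because likely Dicer products can cluster there.
5. Report the remaining 21–23-nt reads per million host miRNA reads, then repeat with the separated 21–23-nt reads restored, since some may be real siRNAs.

Unless both strands peak near 22 nt, call them candidate siRNA-sized reads.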